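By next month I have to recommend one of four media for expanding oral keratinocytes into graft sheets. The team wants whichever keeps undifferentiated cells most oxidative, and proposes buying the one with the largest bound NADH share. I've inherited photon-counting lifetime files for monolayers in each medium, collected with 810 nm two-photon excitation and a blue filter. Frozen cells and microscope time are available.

The purchase hangs on what the slow amplitude contains. Keratin is around a fifth of the protein in basal keratinocytes, emits blue, and has a lifetime of about 1.5 ns, inside the bound NADH range. A medium could win just by encouraging keratin production. Mitochondrial masks won't rescue me, because the two overlap.

If keratin provides a fraction k of the slow amplitude, my free-to-bound ratio comes out at roughly (1 − k) times the truth. I don't know k, and it could differ between media, so even the ranking is unsafe.

Above all, I need new images. Keratin's contribution jumps from about 780 nm, making 810 a poor choice. I'll work within 720–750 nm and detect at 450–470 nm.

To settle the exact setting, I'll run solutions of NADH, keratin and both together across 725–810 nm, followed by our cells and fibroblasts. A drift toward 1.5 ns in ours, with none in fibroblasts, would point to keratin. All four media then get one wavelength below that drift.

Next I'll fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Flat residuals won't prove there are only two emitters, and I can't expect a third term to pull keratin out. I'll compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which is steadier than the separate parameters but still contains keratin. My table will call a₁/a₂ an apparent ratio.

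Then I'll immunoblot keratin in each medium and, if transfection works, silence keratin 5 beside a non-targeting control. A shorter τm would flag leftover interference. It won't give me k, because knockdown could also shift metabolism, pH or viscosity.

Support for all this comes mostly from solutions and monolayers, so finished sheets would need their own checks. If my ranking follows keratin abundance, I'll ask for oxygen consumption measurements before we order.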